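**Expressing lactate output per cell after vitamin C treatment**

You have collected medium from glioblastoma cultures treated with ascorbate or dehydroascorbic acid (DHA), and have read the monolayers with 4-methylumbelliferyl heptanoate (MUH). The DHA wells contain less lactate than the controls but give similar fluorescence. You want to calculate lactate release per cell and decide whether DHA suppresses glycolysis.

Check the denominator first. MUH measures esterase activity and can stay flat when DHA leaves substantially fewer cells, making a smaller population look like reduced glycolysis. Evidence is limited to a few lines, so test yours.

Immediately after reading MUH, wash and fix the same wells, then measure protein with sulforhodamine B. Count parallel wells too, repeating the experiment if necessary. If protein and counts fall while fluorescence holds, divide lactate released by cell count, or report it per unit protein. Consider suppression only if the decrease survives that correction.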